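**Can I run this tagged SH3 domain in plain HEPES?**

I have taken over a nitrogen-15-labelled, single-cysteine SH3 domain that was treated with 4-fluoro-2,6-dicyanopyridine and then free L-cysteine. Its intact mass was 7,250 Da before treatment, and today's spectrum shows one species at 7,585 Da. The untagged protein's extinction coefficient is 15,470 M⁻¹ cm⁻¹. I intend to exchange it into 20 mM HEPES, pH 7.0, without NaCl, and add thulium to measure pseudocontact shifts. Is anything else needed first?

Your mass difference is 335 Da, which is exactly what a finished tag adds: 127 Da for dicyanopyridine and 104 Da for each of two cysteine condensations. You can go ahead with plain HEPES.

Leaving out salt causes trouble while nitriles still have to react. At that stage, millimolar cysteine without salt can leave both untouched overnight, and dilute cysteine with salt tends to convert only one. Rapid, complete conversion calls for 0.5 M cysteine together with 300 mM NaCl. An unfinished sample of your protein would appear at 7,377 or 7,481 Da. You have neither species, so there is no reason to repeat the reaction or keep salt in the buffer on its account.

Proceed in the ordinary way.

1. Exchange the protein into 20 mM HEPES, pH 7.0, thoroughly enough to remove any remaining free cysteine and other reaction components.
2. Read the absorbance at 280 nm against that buffer. The tag contributes 6850 M⁻¹ cm⁻¹, making your total coefficient 22,320 M⁻¹ cm⁻¹. Divide the absorbance by this value and by the path length in centimetres to obtain the molar concentration. Using the untagged coefficient would overestimate the protein and lead you to add too much metal.
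3. Set aside a matching portion for a diamagnetic reference, which you can load with yttrium.
4. Titrate thulium to about 0.6 ions per tag. For 500 µL of 100 µM protein, that is 3 µL of a 10 mM stock. Avoid going substantially higher, because signals can broaden and protein can precipitate.
5. Record both spectra at the same pH and temperature, and subtract the diamagnetic chemical shifts from the paramagnetic ones.

Some peaks from metal-free protein are to be expected at this loading, since there are more tags than ions.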